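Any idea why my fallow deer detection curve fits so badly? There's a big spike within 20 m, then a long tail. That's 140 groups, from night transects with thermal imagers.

If your transects follow tracks or rides, my best bet is that deer really are concentrated near the line, since fallow graze verges and woodland edges at night. The model reads that as a steep fall in detectability and overestimates density. The cure is lines placed independently of tracks, or randomly placed points if walking across country in the dark is impractical.

Next likeliest is a mixture of habitats. A thermal imager may reach only a few tens of metres in thick cover but hundreds across fields, and pooling them gives just this shape. Try a hazard-rate model with habitat as a covariate, adding log group size if the distant sightings are mostly big herds. Your 140 groups should support that.

The third candidate is measurement. In the dark, bearings to deer well ahead easily get rounded to zero, putting them on the line. At 150 m, a ten-degree error is 26 m. Use a rangefinder that works at night and an angle board, measuring to the centre of the group where it was first seen.

To tell these apart, plot the raw angles, then split the distance histogram by open ground and woodland. A heap at exactly zero degrees points to rounding. A narrow woodland curve and a broad field curve point to habitat. A spike that persists in the open with sound angles suggests deer are using the route, which a few lines away from tracks would test.

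For the current data, truncate the farthest 5 to 10% and, if there is rounding, bin the distances with a first interval wide enough to absorb it, perhaps 40 m. Compare density under half-normal and hazard-rate models, and don't choose on AIC alone, because the hazard-rate can chase a false spike and inflate the estimate. If deer do favour the tracks, no curve will repair that, so report encounter rate as an index until you can resurvey.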